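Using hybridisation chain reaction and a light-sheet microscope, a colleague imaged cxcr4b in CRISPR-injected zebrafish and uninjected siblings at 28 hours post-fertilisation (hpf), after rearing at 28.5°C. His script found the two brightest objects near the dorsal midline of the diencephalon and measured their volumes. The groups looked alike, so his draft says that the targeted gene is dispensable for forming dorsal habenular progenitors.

The script has probably measured pineal projection neurons. Whatever the detection chemistry, they dominate epithalamic cxcr4b at 28 hpf, when habenular expression has scarcely started, and they can remain when habenular progenitors never appear. The draft should leave the question open. He should image again near 36 hpf, mask the pineal anatomically using a nuclear channel, and measure the left and right flanking regions separately. Essentially all controls at the same stage must show signal there before an absence counts. He should then confirm with brn3a at 48 hpf, masking the tectum.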